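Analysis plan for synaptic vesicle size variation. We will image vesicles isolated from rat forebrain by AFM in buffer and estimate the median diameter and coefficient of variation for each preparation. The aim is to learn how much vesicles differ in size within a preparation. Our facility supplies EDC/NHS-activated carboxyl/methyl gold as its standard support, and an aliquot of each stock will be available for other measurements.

The support will be validated before variation is analyzed. Certain exosomes yield volume-based diameters about half as large on this gold as on poly-L-lysine/glutaraldehyde mica, where they also attach more plentifully. Whether synaptic vesicles respond similarly needs checking, because a surface effect could alter the spread as well as the median.

Fresh mica will receive 0.01% poly-L-lysine, 0.2% glutaraldehyde and vesicles, for 30 minutes each, with PBS rinses at pH 7.2. Equal volumes of one stock will go onto mica and gold, each in duplicate with a buffer-only blank. All will be scanned in PBS with identical settings.

We will compare counts per area, heights (H) and tip-corrected widths at half height (D), and estimate diameters as (D²H)^(1/3). Electron microscopy of the stock will be the reference, since light scattering gives large particles excess weight.

The gold will be retained if both surfaces agree and match the reference. Otherwise, the median and coefficient of variation will come from the surface whose sizes match it more closely.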